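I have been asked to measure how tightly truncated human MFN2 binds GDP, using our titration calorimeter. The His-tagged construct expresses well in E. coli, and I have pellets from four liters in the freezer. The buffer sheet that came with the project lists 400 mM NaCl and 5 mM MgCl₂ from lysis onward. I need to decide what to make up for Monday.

A titration of protein made from that sheet would undercount binding sites, because MFN2 would arrive holding bacterial nucleotide and mostly dimerized. I need empty monomer, so I will change both salt and magnesium. My lysis and Ni-NTA buffers get 1 M NaCl, my overnight dialysis gets 800 mM NaCl, and none of them gets magnesium. Only at gel filtration will I bring in 5 mM MgCl₂ and 150 mM KCl. Before titrating, I will check a denatured aliquot for nucleotide by HPLC and confirm by light scattering that the intact protein is monomeric.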